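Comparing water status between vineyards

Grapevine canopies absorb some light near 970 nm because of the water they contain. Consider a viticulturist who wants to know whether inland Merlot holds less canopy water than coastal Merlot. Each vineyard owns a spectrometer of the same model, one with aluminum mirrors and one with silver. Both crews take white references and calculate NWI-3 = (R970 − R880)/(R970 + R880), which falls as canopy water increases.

Subtracting the vineyard means would mix a difference between vines with a possible difference between instruments. Units with different mirrors or gratings can disagree on this index even after white referencing. A plausible reason is that silicon detectors respond weakly at 970 nm, giving more influence to stray light and residual dark signal, which the panel does not cancel. A 2% error in R970/R880 changes the index by roughly 0.01. Direct evidence is limited, so the offset must be measured for the units in question.

Begin by recording the mirrors, grating and processing settings behind each dataset.

Next comes the essential step: bring the instruments together and measure the same canopies at the same moment. Match their height, field of view, reference panel and smoothing. Include well-watered and dry vines covering the range at both vineyards, and reserve some for validation.

Take the coastal unit as the reference and calculate d = NWI(coastal unit) − NWI(inland unit) for each canopy. Graph d against the average of the two readings. If the points form a level band, add the mean of d to every inland value. If they slope, fit NWI(coastal unit) = a + b × NWI(inland unit) by Deming regression, which recognizes that both readings contain error, and convert with that equation.

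Apply the conversion to the reserved vines, ideally measured on another day. Their remaining differences should center on zero. Then compare vineyards, interpreting a gap only if it exceeds the combined sampling and calibration uncertainty. Negligible bias needs no correction, and indices at other wavelengths need their own tests.

Without paired readings, vines can still be compared within an instrument and session, but vineyard and instrument effects remain inseparable. Centering each vineyard's values would erase the very difference being sought. Use leaf water potential, supported by stomatal conductance, to establish which vineyard is more stressed.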